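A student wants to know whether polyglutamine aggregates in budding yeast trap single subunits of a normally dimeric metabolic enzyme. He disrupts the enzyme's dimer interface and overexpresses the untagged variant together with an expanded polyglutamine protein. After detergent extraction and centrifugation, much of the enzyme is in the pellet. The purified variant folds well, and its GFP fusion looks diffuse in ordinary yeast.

Protein that becomes insoluble by itself sediments just as trapped protein does.

1. Does this pellet demonstrate trapping? It does not. Some well-folded engineered monomers, such as SOD1 F50E/G51E, pellet unaided when overexpressed. This enzyme remains untested.

2. Does diffuse GFP settle the matter? No, because the construct differs, and insoluble protein need not form visible inclusions.

3. What should he do first? He should fractionate the untagged variant expressed alone under matching conditions, alongside wild-type and aggregating standards. Pelleting is a usable readout only if that baseline pellet-to-supernatant ratio is near wild type.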